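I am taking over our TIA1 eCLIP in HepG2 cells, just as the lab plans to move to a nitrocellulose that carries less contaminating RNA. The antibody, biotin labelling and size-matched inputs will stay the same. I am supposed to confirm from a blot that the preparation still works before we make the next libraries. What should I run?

The new membrane is the detail that matters, because a low-contaminant product can show more signal without UV than its predecessor. Affected membranes typically give a tenth of the crosslinked level.

I will blot immunoprecipitates from equal numbers of crosslinked and non-crosslinked cells on the new product and compare the region we excise. Beyond about a fifth, an approximate trigger, I will compare libraries against a lower-background membrane. Input-normalized enrichments generally survive such a switch, so if the control is faint and the TIA1 smear is clear, we will adopt the new product.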